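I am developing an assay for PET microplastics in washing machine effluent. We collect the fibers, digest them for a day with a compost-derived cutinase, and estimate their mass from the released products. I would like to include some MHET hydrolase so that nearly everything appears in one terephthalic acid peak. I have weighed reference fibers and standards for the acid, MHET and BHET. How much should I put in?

Settle the digestion time along with the dose, because a single clean peak does not prove complete digestion. Even modest amounts of free MHET hydrolase can slow the attack on PET. The compensating removal of an inhibitor counts only once MHET would have piled up. After one day, more enzyme could mean tidier traces but less polymer dissolved, with a moderate dose gaining the advantage only around day two. Very sparse samples may never accumulate enough MHET for that gain.

Digest realistic masses of reference fibers with constant cutinase and MHET hydrolase at 0, 0.17, 0.33, 0.5 and 1 mole per mole. Analyze them at 12, 24, 36 and 48 hours, extending the run if the mixtures are still catching up. Calculate recovery as 192.2 g/mol times the moles of all three analytes, divided by the weighed mass. Compare each recovery with cutinase alone at that hour, and track purity separately.

Other groups report varying outcomes, and timings for powder may not suit fibers. Validate your chosen dose and duration on effluent containing known PET additions.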